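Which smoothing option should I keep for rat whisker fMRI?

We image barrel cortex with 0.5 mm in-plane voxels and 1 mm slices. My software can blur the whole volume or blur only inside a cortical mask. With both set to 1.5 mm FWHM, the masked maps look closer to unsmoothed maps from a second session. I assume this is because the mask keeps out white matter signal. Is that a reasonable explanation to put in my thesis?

You can't tell yet, because the mask also reduces how much you smooth. Rat cortex is only about one or two of your slices thick, so part of the kernel falls outside it and is discarded. The same FWHM then pools fewer voxels, which alone could bring a map closer to an unsmoothed reference.

To test this, take the kernel weights at each cortical voxel, scale them to sum to one, and calculate N = 1/Σw², the effective number of voxels pooled. If you resample, run repeated unit-variance white noise through the whole pipeline instead and use 1/output variance. For each rat, shrink the unmasked Gaussian until its median cortical N equals the masked one's. Check that real residual variances are similar too, since scanner and physiological noise aren't purely white.

Repeat at several widths, include maps with no blur, and plot Dice, correlation and absolute error relative to session two against N. Credit the mask only if it wins at equal N. If neither option beats the unblurred maps, write that masking did less harm.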